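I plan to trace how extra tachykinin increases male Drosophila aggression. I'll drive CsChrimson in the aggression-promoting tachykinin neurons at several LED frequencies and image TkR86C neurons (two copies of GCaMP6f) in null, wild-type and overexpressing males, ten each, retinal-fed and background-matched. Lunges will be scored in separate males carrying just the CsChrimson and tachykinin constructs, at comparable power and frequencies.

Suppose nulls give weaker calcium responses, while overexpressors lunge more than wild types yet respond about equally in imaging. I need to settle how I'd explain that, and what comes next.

Weaker responses in nulls would mean that normal tachykinin contributes to activating TkR86C neurons. Equal responses in wild types and overexpressors would mean that extra peptide adds little to that signal, despite adding lunges.

Only the imaged males carry GCaMP6f, so could its calcium buffering erase the effect of extra tachykinin? It would have to remove the overexpression difference while sparing the difference between nulls and wild types. All three genotypes carry the same two copies, and the null comparison shows that these cells still respond to tachykinin. Buffering mainly shrinks and slows calcium transients across the board, so it is an unlikely explanation. The frequency series also covers an indicator ceiling, because a hidden increase should emerge at lower frequencies, where responses are submaximal.

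More plausibly, normal release already supplies most of the tachykinin effect these neurons can show, while surplus peptide reaches additional targets. Neurons expressing the other tachykinin receptor, TkR99D, are the natural candidates, although these data would not identify them.

My working explanation would therefore be that extra tachykinin increases aggression by recruiting cells beyond the TkR86C population I imaged. Next I'll image TkR99D neurons across the same genotypes and frequencies, and score lunges in overexpressors lacking TkR99D. Recruitment predicts a larger calcium response with overexpression, and loss of the extra lunges when that receptor is removed.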